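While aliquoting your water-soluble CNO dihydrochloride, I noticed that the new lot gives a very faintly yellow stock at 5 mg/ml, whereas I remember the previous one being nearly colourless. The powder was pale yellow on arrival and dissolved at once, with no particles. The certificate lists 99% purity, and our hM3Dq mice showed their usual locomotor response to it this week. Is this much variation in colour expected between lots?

Yes, a shift from nearly colourless to very faintly yellow is ordinary variation between lots. Trace coloured material or small differences in drying can tint a solution without affecting potency. With immediate dissolution, 99% purity and the usual response in your mice, I'd carry on using it.

Finish aliquoting into single-use tubes, protect them from light and keep them at −20 °C, ideally using them within a month. Make working dilutions on the day, and check the new certificate's molecular weight, since water content can vary by batch. Replace a stock only if it darkens noticeably or develops cloudiness or crystals that persist at room temperature.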